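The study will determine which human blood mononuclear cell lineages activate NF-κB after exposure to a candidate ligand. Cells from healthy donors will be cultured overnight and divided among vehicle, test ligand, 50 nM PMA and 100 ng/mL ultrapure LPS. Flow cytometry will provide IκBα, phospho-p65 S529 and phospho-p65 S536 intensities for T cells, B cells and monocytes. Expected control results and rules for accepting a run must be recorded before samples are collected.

Fluorescence shifts arise as activated cells degrade IκBα and phosphorylate p65. PMA initiates these events through protein kinase C and IκB kinase. Although T cell cytokine production normally also requires ionomycin, this early response does not. Predicting only partial T cell activation would let technical failures pass as biology.

1. We will stimulate every donor's tubes for 30 minutes in a 37°C water bath. Cells will receive ten volumes of fixative for 10 minutes at 37°C, then methanol-based buffer for 30 minutes on ice, before blocking and staining.
2. We will identify T cells by CD3 and B cells by CD20, and approximate monocytes as HLA-DR-positive cells lacking both. Any CD19 or CD14 substitute must first be validated with this processing.
3. We will define activation as lower IκBα together with higher phospho-p65, relative to the same donor and lineage in vehicle. A pilot will set each marker's expected shift, because fully responding populations can overlap vehicle.
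4. We will require PMA to shift essentially all T cells and B cells. A large unshifted T cell subset will prompt checks of reagent, temperature and fixation. No robust monocyte response is expected.
5. We will require LPS to shift monocytes strongly, with no lymphocyte response expected. Both controls are needed to validate all three gates.
6. Before calling a lineage unresponsive to the ligand, we will retest after 16 hours with 1,000 U/mL IFN-γ, alongside a priming-only control. Priming can reveal T cell and monocyte responses, as it does for ADP-heptose. Monocyte responses will be confirmed by cytokine secretion, because IFN-γ itself raises their CD69.

These expectations have a narrow evidence base in overnight-cultured cells, so we will also check freshly isolated cells. We will draw no conclusions about added effects of ionomycin, or about monocyte responses to PMA at other times or through other pathways.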